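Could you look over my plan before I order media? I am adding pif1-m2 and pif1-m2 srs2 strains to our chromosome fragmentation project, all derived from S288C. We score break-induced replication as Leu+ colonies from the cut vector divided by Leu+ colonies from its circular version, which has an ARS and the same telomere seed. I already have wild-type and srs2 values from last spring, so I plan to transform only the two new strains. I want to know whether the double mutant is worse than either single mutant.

Colonies from cut DNA arise through uptake followed by repair, whereas colonies from a circle arise through uptake followed by plasmid establishment. The ratio isolates repair only if establishment is similar across strains. In pif1-m2, a seed-bearing circle can yield nothing, possibly because Pif1 acts on telomeric DNA. Your denominator could vanish, or shrink enough to conceal a defect.

1. Obtain a LEU2 CEN/ARS plasmid without telomeric repeats.
2. Run all four strains, including wild type and srs2. Changing the control shifts the efficiencies, so last spring's values cannot be pooled or compared with the new ones.
3. Split each competent batch, giving 100 ng of cut vector to one portion and 100 ng of the new plasmid to another.
4. Calculate (cut-vector colonies / fraction plated) divided by (seed-free colonies / fraction plated), and compare at least three independent experiments.

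The evidence comes from a single vector, so pilot both circles and use that pilot to choose dilutions. For the old circle in pif1-m2 strains, plate the whole transformation undiluted.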